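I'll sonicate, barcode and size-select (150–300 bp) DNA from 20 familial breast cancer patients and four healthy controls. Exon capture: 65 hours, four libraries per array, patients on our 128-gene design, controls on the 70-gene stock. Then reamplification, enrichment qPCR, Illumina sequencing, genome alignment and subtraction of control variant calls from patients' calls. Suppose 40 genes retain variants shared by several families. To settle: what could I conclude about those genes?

The obvious reading is that these 40 genes carry variants that recur in affected families and are absent from healthy people, making them susceptibility candidates.

That depends on the controls having been sequenced at the same positions, because subtraction treats a site with no reads just like a site with no variant. Could capture differ enough between the groups to matter? Ordinary variation between libraries on one design would leave scattered gaps, which a depth filter could handle. Here, however, the designs differ. Even if all 70 stock genes are among our 128, there are 58 genes, about 45% of the panel, with no probes on the control array. Stray off-target reads will rarely support calls there, so essentially nothing will be subtracted. Enrichment qPCR could look fine, since each array can capture its own targets well.

Common, harmless polymorphisms in those genes will therefore survive, and common variants are exactly the ones that several families will share. This alone could supply most or all of the 40 genes. I would expect the list to be dominated by genes missing from the stock design.

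The fix is to capture the controls on the 128-gene design, ideally mixed with patients across arrays, and compare only positions with confident genotypes in both groups. I also need population allele frequencies, because four controls provide just eight chromosomes and would miss an allele of 10% frequency about 43% of the time. Rare survivors can then be confirmed and tested for segregation with disease.

As planned, the experiment would not link these 40 genes to breast cancer. Hits in genes covered by both arrays would be weak leads, and the rest would never have been compared with a control at all.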